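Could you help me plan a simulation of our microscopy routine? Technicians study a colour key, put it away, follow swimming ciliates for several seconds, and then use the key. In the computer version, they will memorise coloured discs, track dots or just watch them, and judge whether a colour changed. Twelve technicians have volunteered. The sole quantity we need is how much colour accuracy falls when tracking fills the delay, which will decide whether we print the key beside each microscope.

Your only outcome is the loss of colours learned before tracking begins. Putting tracking inside a memory delay causes trouble when the aim is to test whether two tasks impair each other, because memory can take the whole cost and make tracking look independent. That question calls for a joint start, simultaneous probes and one question revealed afterwards. You are drawing no conclusion about a tracking cost, and your sequence matches the bench routine, so keep it.

1. Calibrate each technician's memory set size and dot speed separately. Use about 50 broadly spaced trials and 50 near threshold per task, aiming for 70% correct so that practice brings it to about 75%.
2. Present the colours alone for about 1.2 seconds, and then remove them.
3. Ring five of ten black dots, remove the rings, and run several seconds of motion. Keep objects at least 2.5 degrees apart.
4. Restore the colours, replacing one on half the trials, and collect the change judgement before any other response.
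5. Confirm that people really track by occasionally probing a dot in place of the colours. Leave those trials out of the memory score.
6. Use the same displays and delay in watching blocks, telling people to ignore the dots. Counterbalance block order.
7. Collect roughly 250 colour responses per condition from each person.
8. Fit a logistic regression per person with condition as the predictor. The cost is logit(watching accuracy) minus logit(tracking-condition accuracy), where logit(p) = ln[p/(1−p)]. For scale, a cost of 0.6 takes 75% correct down to 62%.
9. Check that baselines stayed below ceiling and that individuals agree in direction. Report the mean cost with its confidence interval.

A reliable drop can be read directly as memory lost when tracking fills the delay. If it is large enough to matter at the bench, print the key.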